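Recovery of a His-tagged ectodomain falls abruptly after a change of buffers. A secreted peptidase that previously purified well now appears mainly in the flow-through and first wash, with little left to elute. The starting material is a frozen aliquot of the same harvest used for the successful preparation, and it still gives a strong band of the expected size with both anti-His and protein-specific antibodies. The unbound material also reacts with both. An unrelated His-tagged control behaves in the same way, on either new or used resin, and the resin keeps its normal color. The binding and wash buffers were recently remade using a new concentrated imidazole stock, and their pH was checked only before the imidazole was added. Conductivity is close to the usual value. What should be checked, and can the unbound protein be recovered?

Check the pH of the finished buffers first. An unadjusted imidazole hydrochloride stock can drop it below about 6.5, protonating the tag and preventing binding with little change in conductivity. Free-base imidazole raises the pH instead, which is less likely to abolish binding.

If the pH is right, suspect too much imidazole from a calculation or dilution error, which conductivity can also miss. Make a fresh stock at pH 8, use 10 mM for binding and 20 mM for washing, and test the control protein with and without imidazole.

The unbound protein appears intact and should be recoverable. Pool the flow-through and first wash, dialyze cold into 20 mM phosphate, 300 mM NaCl, pH 7.8, then clarify and reload. Check activity afterward, since acid exposure may have damaged the peptidase.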